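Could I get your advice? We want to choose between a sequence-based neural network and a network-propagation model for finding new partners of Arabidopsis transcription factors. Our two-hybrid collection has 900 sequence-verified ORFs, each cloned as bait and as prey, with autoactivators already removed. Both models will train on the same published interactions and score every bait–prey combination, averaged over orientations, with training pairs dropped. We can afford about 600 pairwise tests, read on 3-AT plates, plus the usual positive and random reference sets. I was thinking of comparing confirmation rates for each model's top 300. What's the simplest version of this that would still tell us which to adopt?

With 300 tests per model, you could reliably separate confirmation rates of about 10% and 18%, and a much smaller gap would hardly matter for adoption. Overlap between the lists does no harm, since a shared pair needs testing only once and counts for both. Two-hybrid will also miss many true interactions, but both models face the same assay, and your reference sets will show its sensitivity and background.

I also wondered about well-studied hubs, which propagation tends to favour. However, you have dropped training pairs and removed autoactivators, so another confirmed partner for a hub is a fair success for your purpose. That doesn't justify splitting a modest budget into strata.

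What does concern me is that every ORF is both bait and prey, so scoring every combination includes 900 proteins paired with themselves. Dropping training pairs removes only the homodimers already published. Propagation commonly leaves a very high score on the starting protein, and a sequence model may also favour two identical inputs. Depending on the implementations, self-pairs could fill much of either top 300. Many would then confirm, because bZIP, bHLH, MADS and other transcription factor families often homodimerise. Those colonies would reflect real binding, so neither 3-AT nor your reference sets would flag them, and a model could win without finding any protein a different partner. I can't tell whether your code already masks these pairs, but nothing you describe does.

So remove self-pairs before ranking, then take each model's top 300 distinct unordered pairs. Test each pair once, in a randomly assigned orientation, with the lists intermixed on the plates alongside your reference sets. Adopt the model with the clearly higher confirmation rate, or the easier one to run if the gap is within sampling error. I am fairly confident that this will settle any difference large enough to care about, and it costs no extra tests.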